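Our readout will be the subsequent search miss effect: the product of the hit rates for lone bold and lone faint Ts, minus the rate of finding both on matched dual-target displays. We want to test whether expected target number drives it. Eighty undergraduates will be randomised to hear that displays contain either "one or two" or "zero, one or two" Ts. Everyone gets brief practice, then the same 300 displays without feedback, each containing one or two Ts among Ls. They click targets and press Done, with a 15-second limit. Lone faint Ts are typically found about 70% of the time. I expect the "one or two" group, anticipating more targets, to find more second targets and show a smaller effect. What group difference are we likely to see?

Let's start with what each group believes after finding a T, since that's when your prediction applies. If people treat the stated options as equally likely, the "one or two" group has even odds of one versus two targets. The other group has just ruled out zero, which leaves the same odds. Their priors needn't be exactly equal, but nothing in the wording clearly gives either group more reason to look for a second target.

Before they've found anything, though, the instructions differ sharply. Someone told "one or two" knows an apparently empty display contains a T and should keep looking. Someone told zero is possible can reasonably press Done. That matters little for bold Ts, but lone faint Ts, at about 70%, have room to move. On dual displays, people will usually find the bold T first, putting both groups back in the same position.

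So the instruction should mainly change your baseline. Suppose bold hits are 95% and both groups find both targets on 55% of dual displays. If lone faint hits are 75% under "one or two", the effect is 0.95 times 0.75 minus 0.55, or about 16 points. If they're 65% when zero is allowed, it's about 7 points. Those numbers are only illustrative, but the gap appears with no change in finding second targets.

Would 300 trials teach people that zero never happens? Without feedback, every missed lone T looks like an empty display, so the belief can sustain itself. The 15-second limit could shrink the gap by capping the extra searching, but wouldn't reverse it. Randomisation and identical displays don't remove it either, because the instruction itself causes it. Whether 40 per group will detect it depends on how much persistence changes.

I'd expect the opposite of your prediction: a larger measured effect in the "one or two" group, driven by better detection of lone faint Ts, with little difference in how often the groups find both targets.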